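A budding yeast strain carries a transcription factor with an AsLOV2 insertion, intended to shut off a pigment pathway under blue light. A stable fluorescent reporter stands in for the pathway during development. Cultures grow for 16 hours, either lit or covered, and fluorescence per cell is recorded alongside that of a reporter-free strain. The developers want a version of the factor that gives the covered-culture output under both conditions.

Write the measured fluorescence as F = B + P, where B is autofluorescence and P is reporter accumulated during growth. Subtracting the reporter-free strain isolates P, so the response is R = (dark − B)/(light − B).

P depends on hours of transcription, which can vary steeply with DNA affinity. A small remaining structural response can therefore give a large R.

A control must consequently interrupt every route from light to structure. Removing Cys450 prevents the flavin adduct, but photoreduction may still signal. I532E/A536E only partly mimics the lit Jα helix. In a strong switch, allow for tenfold or more from C450V or I532E/A536E. Q513L (full-length phototropin numbering) disrupts the downstream glutamine relay, so build it first.

Finally, R = 1 holds for dead protein too, so also require P to resemble the covered parent's.

This mechanism is unproven, the support comes from mammalian cells, and labs report mixed results. Check in yeast by growing Q513L, the parent and the insert-free factor, lit and covered, for all 16 hours at the working intensity.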